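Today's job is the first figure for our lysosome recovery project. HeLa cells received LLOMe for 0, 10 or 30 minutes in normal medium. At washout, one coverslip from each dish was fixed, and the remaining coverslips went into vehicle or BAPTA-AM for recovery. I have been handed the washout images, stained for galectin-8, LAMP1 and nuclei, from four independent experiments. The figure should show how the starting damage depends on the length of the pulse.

The BAPTA-AM makes me check the order of events. Galectin-8 recruitment can require local Ca²⁺ signals, so cells loaded with a fast chelator may lose their puncta while remaining damaged. That is known for bacterially damaged phagosomes and has not been established for LLOMe. Comparing chelated and unchelated cells would call for galectin-3 co-staining.

My coverslips, though, were fixed before any chelator was added. It cannot have affected their labelling. I will use galectin-8 as usual, and its sensitivity to early damage suits the short pulse.

1. I will check that acquisition settings match within each experiment and that the puncta are not saturated. Then I will hide the condition labels and exclude fields that are out of focus.

2. I will outline cells, using the nuclei as seeds, and drop those cut by the image edge. I will also record cells per field, in case the longer pulse detached badly injured cells.

3. I will segment LAMP1 and galectin-8 separately, choosing thresholds on a few representative images and holding them fixed across pulse lengths.

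4. I will count galectin-8-positive lysosomes in every cell, including cells with none. If lysosome numbers differ between conditions, I will use the positive fraction instead.

5. For each experiment, I will subtract the mean at 0 minutes from the means at 10 and 30 minutes. That gives the damage induced by each pulse.

6. I will calculate the difference between the two pulses within each experiment and report its mean and confidence interval. My sample size is four, however many cells were imaged.

7. I will plot the paired values beside representative images, with a legend stating that the cells were fixed at washout.

The images already in hand are enough for this figure, so I can start on the segmentation today.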